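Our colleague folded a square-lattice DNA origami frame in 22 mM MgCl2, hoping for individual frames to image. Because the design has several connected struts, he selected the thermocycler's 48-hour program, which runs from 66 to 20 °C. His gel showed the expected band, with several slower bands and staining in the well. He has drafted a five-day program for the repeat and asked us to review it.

Most people would try a slower ramp first, but that probably adds aggregates. Complex origami can fold in 1–4 hours, sometimes above 60 °C, and finished frames appear to associate while kept warm. He should denature the mixture and record light scattering while cooling 1 °C every 30 minutes. Large rises mark the window, and plateau times set the dwells. He should then program 15 minutes at 67 °C, those steps alone, and quick cooling to 4 °C. The evidence covers few designs, so he should verify monomers by gel and imaging.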